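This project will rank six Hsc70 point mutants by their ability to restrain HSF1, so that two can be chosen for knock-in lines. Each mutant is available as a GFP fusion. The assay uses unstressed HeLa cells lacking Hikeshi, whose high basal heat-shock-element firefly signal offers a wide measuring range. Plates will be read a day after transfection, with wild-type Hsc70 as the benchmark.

These fusions have no added nuclear localization signal, and the host lacks Hsc70's import carrier. Even the wild-type benchmark will probably increase luminescence, possibly by protecting cytoplasmic luciferase, so the ranking could reflect care of the enzyme.

We will therefore add a classical nuclear localization signal to every construct and verify nuclear accumulation. At matched expression, we will divide reporter light by constitutive firefly light from parallel wells, then rank mutants by the decrease from empty vector. Knock-in selection will proceed only once targeted wild-type Hsc70 lowers both light and DNAJB1 mRNA.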